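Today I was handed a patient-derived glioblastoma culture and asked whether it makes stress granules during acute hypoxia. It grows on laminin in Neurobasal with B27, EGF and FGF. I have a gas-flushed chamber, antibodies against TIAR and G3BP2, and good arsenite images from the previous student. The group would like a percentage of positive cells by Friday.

I will change to pyruvate-free medium an hour before gassing, rinsing first and using serum-free, high-glucose DMEM with glutamine. Leaving the cells in Neurobasal would be easier, but its pyruvate could suppress granules and make a responsive culture look negative. Without it, an hour below 1% oxygen may be enough for most cells. I must fix as soon as the chamber opens.

The supporting evidence is slim, so I will also run growth medium and a 1 mM pyruvate add-back, with normoxic partners throughout. Friday's percentages will each state the medium used.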